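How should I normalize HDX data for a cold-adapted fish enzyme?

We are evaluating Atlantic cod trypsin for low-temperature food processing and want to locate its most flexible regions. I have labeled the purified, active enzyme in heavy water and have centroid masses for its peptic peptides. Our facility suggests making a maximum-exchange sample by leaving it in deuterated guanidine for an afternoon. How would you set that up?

Best answer: Make that sample twice, once with the active site blocked beforehand and once with only the inhibitor's solvent. Guanidine may not stop a protease immediately, so trypsin could cut away the very peptides you need to normalize. The unblocked version matters because a covalent inhibitor can leave the catalytic peptide undetectable at its normal mass.

Try a tight-binding inhibitor at 13-fold molar excess for 30 minutes at 25 °C, adjusting until an assay confirms inhibition. Hold both versions in 6 M deuterated guanidine plus reductant for roughly three hours at 25 °C, matching your labeling deuterium fraction. Quench and run them as usual.

Compare their intensities with your undeuterated run. Peptides containing lysine or arginine that fade only without inhibitor point to self-digestion. This check matters because the advice rests on qualitative evidence from a different protease.

Percent uptake is 100 × (labeled mass − undeuterated mass)/(control mass − undeuterated mass). Choose the blocked control for susceptible peptides and the unblocked one for the catalytic peptide. Where neither is usable, report uncorrected uptake.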